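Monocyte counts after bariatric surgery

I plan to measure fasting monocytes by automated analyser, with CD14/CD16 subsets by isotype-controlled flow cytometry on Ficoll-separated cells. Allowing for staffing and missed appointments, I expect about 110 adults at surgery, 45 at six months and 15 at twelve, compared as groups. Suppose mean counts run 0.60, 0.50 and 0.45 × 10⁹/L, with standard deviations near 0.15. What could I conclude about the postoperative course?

My first question is whether the people measured later differ from the starting group in something besides having had surgery. With only 45 and then 15 of 110 remaining, selection could in principle lower the mean without anyone's count changing. How strong would it have to be? The six-month attenders would need to have started two-thirds of a standard deviation below the whole group, and the twelve-month attenders a full standard deviation below. That requires something like a correlation of 0.6–0.7 between monocyte count and the tendency to miss visits. Staffing gaps should be nearly unrelated to counts, and missed appointments only weakly related, through smoking or poorer health, for example. I might get a bias of roughly 0.01–0.03 × 10⁹/L, but hardly 0.10–0.15. The attenders' own baseline values would let me confirm that easily.

I also wonder whether blood taken at surgery is comparable with a clinic sample. Anaesthesia, steroids and surgical injury shift leukocyte counts, and that wouldn't cancel, but a fasting draw before induction avoids most of it. Ficoll separation can distort subset recovery, yet these totals come from the analyser, so it can't explain their fall.

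Treating the groups as independent, I get a six-month drop of 0.10 with a rough 95% interval of 0.05–0.15, and a twelve-month drop of 0.15 with an interval of about 0.07–0.23. The further drop of 0.05 between those visits has a standard error near 0.045, so it could easily be noise.

I would conclude that mean monocyte counts fall after surgery, by about 17% at six months, and remain lower at twelve, by about 25%, while staying within the usual normal range. Dropout is unlikely to account for that. I couldn't distinguish continued decline from a plateau after six months, or say from these totals which subsets changed.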